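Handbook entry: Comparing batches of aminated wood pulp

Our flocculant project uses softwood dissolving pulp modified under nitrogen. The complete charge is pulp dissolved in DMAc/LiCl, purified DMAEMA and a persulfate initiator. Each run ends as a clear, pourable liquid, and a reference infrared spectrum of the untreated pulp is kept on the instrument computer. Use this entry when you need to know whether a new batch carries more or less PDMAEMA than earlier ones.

1. Read the charge sheet. Recipes containing a divinyl crosslinker can produce insoluble microgel that mimics grafting and must be centrifuged out before water is added. Ours contains none, so the ordinary workup applies.
2. Pour the liquid straight into excess deionized water to regenerate the cellulose.
3. Soak for about five days, renewing the water every second day, because ungrafted linear polymer washes out.
4. Vacuum-dry to constant mass so that moisture does not distort the spectrum.
5. Compare batches by I(1724 cm⁻¹)/I(897 cm⁻¹), which indexes ester relative to cellulose without proving covalent attachment.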